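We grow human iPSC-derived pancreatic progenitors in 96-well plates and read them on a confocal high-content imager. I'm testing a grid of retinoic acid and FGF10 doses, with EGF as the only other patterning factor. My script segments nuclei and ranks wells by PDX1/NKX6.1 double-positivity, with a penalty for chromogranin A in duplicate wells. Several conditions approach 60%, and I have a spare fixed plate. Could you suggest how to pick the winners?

With BMP uninhibited, your top wells could hold double-positive nuclei that also express intestinal genes, a warning of poor endocrine yield. Stain the spare plate for PDX1, NKX6.1 and CDX2, thresholding against definitive endoderm. Score triple-positive nuclei over all double-positive nuclei, since well averages hide the overlap. Drop the chromogranin penalty. If overlap is common, retest with 50 ng/mL Noggin spanning stages 2–4. Choose winners by C-peptide+/NKX6.1+ output after matched induction, because low CDX2 can deceive: a stage 2 LDN193189 pulse also reduces it, but without Noggin's improvement in output.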